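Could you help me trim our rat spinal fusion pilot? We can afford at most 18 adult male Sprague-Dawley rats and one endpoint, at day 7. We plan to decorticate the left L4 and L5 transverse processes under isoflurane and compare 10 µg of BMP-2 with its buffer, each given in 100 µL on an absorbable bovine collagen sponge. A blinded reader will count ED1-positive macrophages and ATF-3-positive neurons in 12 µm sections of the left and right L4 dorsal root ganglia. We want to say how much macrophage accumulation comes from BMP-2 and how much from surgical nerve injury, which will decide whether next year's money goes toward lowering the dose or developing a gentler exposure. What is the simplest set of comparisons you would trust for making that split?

The obvious design compares BMP-2 with buffer and treats the buffer group's left-right difference as surgical injury. The first comparison is sound because anesthesia, decortication, sponge and volume all match. The second needs a closer look.

A buffer rat receives an operation, but also bovine collagen and buffer near the foramen. At day 7, that foreign material is probably still being resorbed, and the surrounding inflammation could recruit macrophages to the ganglion. Calling this surgical injury could fund a gentler exposure when the carrier is responsible. ATF-3 cannot resolve the ambiguity, since inflammation or compression can induce it as well as cutting axons. An operated group without an implant is therefore needed.

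Could the right ganglia supply the uninjured baseline? Unilateral nerve injury can raise macrophage counts bilaterally, and BMP-2 escaping the sponge might also reach the other side. Subtracting right from left could therefore hide part of either effect, which justifies a few unoperated rats.

A BMP-2 group without surgery would add little, since placing the sponge requires an exposure. The single endpoint limits the conclusion to day 7 but treats all groups alike.

The simplest trustworthy plan is to randomize five rats to decortication with the BMP-2 sponge, five to decortication with the buffer sponge, five to decortication alone, and three to anesthesia and matching analgesia only (5 + 5 + 5 + 3 = 18). Compare left ganglion ED1 density, using one value per rat.

BMP-2 minus buffer estimates what the protein adds in an operated animal, including any amplification of injury. Buffer minus decortication alone estimates the carrier's contribution. Decortication alone minus unoperated estimates the operation's contribution, with a parallel ATF-3 rise supporting nerve injury as the cause. A dominant first difference favors lowering the dose, a dominant third favors gentler surgery, and a dominant second points to the carrier instead.

Counts will probably be highest with BMP-2, although which increment is largest remains open. Confidence in the comparisons is high, but groups this small will resolve only large differences, so the funding decision should rest on their confidence intervals rather than a percentage split.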